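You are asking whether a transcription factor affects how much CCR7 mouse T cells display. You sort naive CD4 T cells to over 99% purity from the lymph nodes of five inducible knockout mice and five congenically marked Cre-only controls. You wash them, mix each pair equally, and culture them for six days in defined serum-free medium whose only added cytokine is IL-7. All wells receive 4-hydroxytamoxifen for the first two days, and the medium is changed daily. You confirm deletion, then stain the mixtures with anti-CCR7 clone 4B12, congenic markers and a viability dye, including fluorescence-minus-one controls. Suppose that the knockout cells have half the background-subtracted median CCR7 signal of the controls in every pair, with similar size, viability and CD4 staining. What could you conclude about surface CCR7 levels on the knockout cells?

A weaker antibody signal need not mean fewer receptors on the surface, since an antibody can be obstructed or used under poor conditions. With CCR7, my first concern is its ligands, CCL19 and CCL21, which are abundant in lymph nodes and could affect staining by occupying or internalizing the receptor, though labs disagree on whether occupancy itself blocks 4B12. These cells, however, have been washed and kept for six days in serum-free medium, changed daily, with neither chemokine added. At over 99% purity, few stromal or dendritic cells remain to supply more. Any trace released in culture would reach both genotypes in the same well, so ligand is a poor explanation for a consistent twofold gap.

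Staining with 4B12 is sensitive to temperature and time, but each knockout population is stained in the same tube as its control. Both therefore meet the same antibody concentration under the same conditions. Deleting a separate transcription factor should also leave the receptor's amino acid sequence intact, and I have no particular reason to suspect an altered epitope.

Could the treatment or the state of the cells account for it? The controls carry Cre and receive 4-hydroxytamoxifen too, which covers the effects of the drug and the recombinase. Similar size, viability and CD4 staining argue against shrunken or dying cells, or a general loss of surface protein. The congenic antibodies carry their own fluorophores, but the fluorescence-minus-one controls reveal any spillover into the CCR7 channel for each population. Finally, the result holds in five independent pairs, so no single unusual mouse is driving it.

None of these possibilities gives me a reason to add another experiment. I would conclude, with good confidence, that the knockout cells display less surface CCR7 than controls under these culture conditions, with a median of roughly half as measured by antibody binding. Whether that arises through transcription, trafficking or a broader change in cell state is a separate question, and the measurement stands without answering it.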